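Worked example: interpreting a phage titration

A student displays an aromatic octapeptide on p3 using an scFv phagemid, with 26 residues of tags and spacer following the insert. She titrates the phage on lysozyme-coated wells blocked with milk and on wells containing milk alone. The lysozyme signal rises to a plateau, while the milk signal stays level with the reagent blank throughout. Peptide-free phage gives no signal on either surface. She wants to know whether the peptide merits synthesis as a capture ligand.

The informative detail is the flat curve on milk, obtained with the peptide-bearing phage itself. A short hydrophobic peptide combined with a long tagged linker can bind blocked wells even when control phage is clean. When that background appears, the peptide should be retested on a spacer of about three alanines before being called nonspecific. Here, the complete fusion leaves the blocked wells at baseline. There is no background for recloning to explain, and the ordinary analysis applies.

1. Repeat the titration with an independent phage preparation in the existing vector. Match the virion concentrations of the candidate and the peptide-free control, so that differences in input cannot masquerade as binding.
2. Run replicate target and milk-only wells at each dilution. Wash them identically, detect with an anti-phage antibody, and stop development within the reader's linear range.
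3. Subtract the reagent blank and plot both curves against virion concentration. A reproducible rise on lysozyme over a flat background supports target binding. The midpoint is not a dissociation constant, because it also depends on display level and coating density.
4. Test a few unrelated coated proteins, preferably ones present in the intended sample. Failure to bind milk does not establish selectivity against everything else.
5. Sequence the clone to confirm its identity, and order the peptide if the preference for lysozyme holds.
6. Couple the synthetic peptide to the intended support. Apply lysozyme mixed with likely contaminants, and examine the flow-through, washes and eluate alongside those from a support carrying no peptide. This is necessary because behavior on phage does not guarantee behavior on resin.

The student can therefore take her ELISA at face value. Subject to these routine confirmations, the peptide merits synthesis, and she need not rebuild the vector to make that decision.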